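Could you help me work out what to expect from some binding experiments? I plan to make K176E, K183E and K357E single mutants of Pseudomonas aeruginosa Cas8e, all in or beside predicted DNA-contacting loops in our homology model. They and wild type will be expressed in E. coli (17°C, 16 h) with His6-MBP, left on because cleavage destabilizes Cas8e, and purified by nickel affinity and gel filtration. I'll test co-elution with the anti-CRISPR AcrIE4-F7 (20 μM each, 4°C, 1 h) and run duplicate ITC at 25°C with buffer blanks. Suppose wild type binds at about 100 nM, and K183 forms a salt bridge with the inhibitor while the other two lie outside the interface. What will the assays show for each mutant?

K176E and K357E should behave like wild type, co-eluting with AcrIE4-F7 and giving dissociation constants near 100 nM, within roughly two- to threefold. K183E should bind much more weakly, probably by tenfold or more, and may show no measurable binding.

Replacing K183 with glutamate both removes the salt bridge and puts a negative charge opposite an acidic residue on the inhibitor. Each 1.4 kcal/mol lost costs about tenfold in affinity at 25°C, though the exact penalty depends on how buried the contact is. If the dissociation constant rises only to around 1 μM, you should still see substantial co-elution from a 20 μM mixture, and ITC will reveal the defect. At tens of micromolar or weaker, the proteins will largely separate on the column, and ITC will give a shallow curve or heats close to the blank. The other two lysines make no contact, so reversing them should have only small, long-range electrostatic effects.

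Misfolding could also abolish binding, but it is unlikely here. Lysines in or beside DNA-contacting loops are normally solvent-exposed and tolerate substitution well, and your gel filtration step would reveal aggregated protein kept soluble by MBP. The tag itself is shared by all four constructs, so it will not explain differences between them. You can read a selective loss of binding in K183E as evidence that this residue contributes to the inhibitor interface.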